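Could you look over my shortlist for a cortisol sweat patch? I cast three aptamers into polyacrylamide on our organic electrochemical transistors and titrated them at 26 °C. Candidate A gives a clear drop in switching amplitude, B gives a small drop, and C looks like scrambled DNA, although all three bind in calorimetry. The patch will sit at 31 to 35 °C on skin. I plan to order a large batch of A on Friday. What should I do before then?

Hold the order and keep C, because you have ranked them at a temperature the patch will not use. These devices seem to sense refolding through capacitance. If C already sits in its binding shape at 26 °C, it could capture cortisol silently and still respond well on skin. Equally, A could fade or change direction when warmed.

Make three or more gels of each, including the scrambled sequence, with equal loading and identical buffer. Hold the gels at 21, 25, 31 and 35 °C in turn. Let each cortisol-free reading settle, then step up the concentration, allowing 15 minutes per addition. Subtract that temperature's blank amplitude from each reading and retain the plus or minus.

Now tabulate size and direction for every aptamer at every temperature, filling in extra points wherever a response disappears or flips. Buy whichever stays well clear of the scrambled control, in one direction, from 31 to 35 °C. Reversal has been documented only narrowly and yours may never show it, but this table will tell you.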